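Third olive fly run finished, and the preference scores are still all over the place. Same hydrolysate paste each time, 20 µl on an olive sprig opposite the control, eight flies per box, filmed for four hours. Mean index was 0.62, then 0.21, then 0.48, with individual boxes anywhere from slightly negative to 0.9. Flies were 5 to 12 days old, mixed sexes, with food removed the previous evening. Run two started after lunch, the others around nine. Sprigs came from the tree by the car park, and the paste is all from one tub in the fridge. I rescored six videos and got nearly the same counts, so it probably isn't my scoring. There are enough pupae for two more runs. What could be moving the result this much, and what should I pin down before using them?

My best bet is the state of the flies, with start time the first thing to fix, although one afternoon run can't prove it. Your rescoring makes counting error unlikely. In order, I'd pin down these:

1. Timing changed both the flies' daily activity phase and their hours without food. Start at nine, after a fixed 16 hours of starvation, with water available throughout so that thirst doesn't send them to the control.
2. Sex, age and diet all affect protein hunger, and 5 to 12 days spans sexual maturation. Use females within a two day age window, with the same mating history, kept on sugar and water. If numbers are short, use four of each sex.
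3. Eight flies give a noisy index, since one repeat visitor can dominate. On a scale of minus one to one, ten visits give a standard error of nearly 0.3 from chance alone. Aim for at least twelve boxes per run, and analyse bait and control counts with the box as the replicate.
4. Sprigs may carry honeydew or grime that competes with the bait. Rinse and dry matched, scale-free sprigs, and alternate the bait side.
5. The paste may separate or lose volatiles with repeated opening, though the rebound in run three argues against simple decay. Stir it and freeze single-use portions for both runs.

Before using any pupae, plot each box's index against its total visits, marked by run. If the extremes are mostly quiet boxes, sampling noise explains much of the spread. In run two, extra control visits would suggest thirst or contaminated sprigs, while fewer visits to both sides would suggest timing or temperature.

Then make both remaining runs identical, at about 25 °C under even light, rather than spending flies testing each cause. Means within about 0.15 would be reasonable agreement, which your two morning runs already show. If they still differ widely, treat batch as a block and compare future baits against this paste within each run.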